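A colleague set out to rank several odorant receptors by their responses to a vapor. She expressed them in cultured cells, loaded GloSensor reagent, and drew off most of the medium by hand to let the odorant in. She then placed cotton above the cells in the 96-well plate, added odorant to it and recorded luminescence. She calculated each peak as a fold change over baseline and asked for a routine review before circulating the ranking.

The plate should be repeated with a measured 50 µL in all wells. Drawing off medium helps delivery on paper, but that calculation assumes the cells and reporter are unaffected. The net effect is a weaker response, and a well left with about 20 µL may deliver just a third of its peak at 50 µL. Hand aspiration also leaves unequal amounts, so the ranking may partly describe the pipetting. Fold changes do not repair this, because a dim baseline can inflate the ratio.

On the repeat, she should inspect raw baselines and subtract unstimulated wells of identical volume at each reading. The recommended volume comes from limited evidence and may be below the optimum. To check it, she can test volumes 10 µL apart, with the cotton always above the liquid, and calculate 100 × (stimulated − unstimulated) / (peak difference at 50 µL). Peaks should be compared over three or more independent experiments.

Parallel wells should receive forskolin directly in the medium at one final concentration. If those responses also drop at low volume, the cells or reporter are the likely cause.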